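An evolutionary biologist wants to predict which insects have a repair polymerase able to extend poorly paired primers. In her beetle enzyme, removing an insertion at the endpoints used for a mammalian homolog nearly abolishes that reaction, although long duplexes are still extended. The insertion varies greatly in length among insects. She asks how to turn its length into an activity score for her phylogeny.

Such data arise when anything needed on difficult primers is removed, whether the insertion's body or one primer-contacting hinge residue. Both losses can spare long duplexes, so length may be irrelevant. Distinguishing them requires varying each separately. She should map the endpoints onto a DNA-bound structure, delete only the interior, restore only the suspect residue to her original deletion, and change it to alanine in intact enzyme. If wide titrations show the first two constructs active and the third impaired, the hinge explains her defect, and her data do not support scoring length.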